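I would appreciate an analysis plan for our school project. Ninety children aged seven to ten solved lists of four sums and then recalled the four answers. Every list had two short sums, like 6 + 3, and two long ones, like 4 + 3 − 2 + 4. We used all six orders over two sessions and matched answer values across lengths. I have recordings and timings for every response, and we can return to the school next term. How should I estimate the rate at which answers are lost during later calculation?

First separate the sum that produced an answer from the sums that followed it. Expect long sums to make their own answers less memorable, although they add nothing to those answers' retention time.

At your second position, answers followed by no long sums always come from long sums, while answers followed by two always come from short ones. A raw comparison understates forgetting by about the long-sum cost times the difference in the proportion of long-sum answers. Here that is the entire cost, which could erase or reverse the effect despite your matched values.

1. Use the recordings to score recall against whatever each child calculated, so arithmetic errors stay out of the memory measure.

2. Break accuracy down by position, own length and subsequent long sums. Keep only delay contrasts matched on the first two. You have these at positions two and three. Position one has no match, and position four has no later sums.

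3. Fit logit(probability correct) = child intercept + categorical position + session + b × own sum is long + d × subsequent long sums. Read b as the own-sum cost and d as forgetting. To express d per second, use measured subsequent solution time.

4. Remove b and refit. Suspect masking if d shrinks toward zero or turns positive.

5. Count errors matching intermediate totals against errors matching equally near numbers. Those totals may compete at recall, but that remains unproven.

6. Examine each position and session before combining them, since practice can raise scores and alter order effects.

7. Next term, use all sixteen sequences of short and long sums, counterbalanced across sessions. In your present matched cells, one more long sum afterward always means one fewer beforehand, so treat the current estimate as provisional.

Even the improved design measures interference together with elapsed time, so avoid calling the result a decay rate.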